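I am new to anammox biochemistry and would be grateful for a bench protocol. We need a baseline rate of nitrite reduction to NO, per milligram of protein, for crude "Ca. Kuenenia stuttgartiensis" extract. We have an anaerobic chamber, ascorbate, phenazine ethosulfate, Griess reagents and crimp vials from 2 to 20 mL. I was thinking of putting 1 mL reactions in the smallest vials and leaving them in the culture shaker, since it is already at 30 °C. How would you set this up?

Your rate will come from the fall in nitrite as the mediator carries electrons from ascorbate to the enzyme, while NO collects in the closed vial. That rate depends on how the vial is filled and handled. A larger or nitrogen-flushed headspace increases it, which I suspect reflects less inhibition by NO. Shaking decreases it. The motion might damage protein at the gas–liquid surface, or it might bring traces of oxygen into solution. Small vials in the culture shaker would therefore give you too low a baseline.

1. In the chamber, prepare anoxic assay mixture with final concentrations of 200 mM phosphate (pH 6.2), 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Protect it from light.
2. Add extract to 20 µg of protein per mL. Up to 40 is workable, but at 20 the rate remains constant over four hours with no mixing. Make blanks with buffer in place of extract.
3. Dispense into your 20 mL vials for a final volume of just 0.3 mL each. This supplies the large headspace, so resist filling them further. Prepare triplicates and blanks for zero, two and four hours.
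4. Start the reactions with nitrite at 0.5 mM and crimp immediately.
5. Incubate in darkness at 30 °C with no agitation at all. Along with the fill volume, this is the essential change to your plan. If the incubator is shared, label it so that nobody restarts the platform.
6. At each time, sample the assigned vials and assay nitrite promptly, diluting into the Griess range. Make standards in the same mixture, since ascorbate can interfere with colour development.
7. Subtract the blank loss, check that both intervals give similar rates, and divide the nitrite consumed by time and milligrams of protein.

For your baseline, take the 20 mL vials and book a stationary incubator for four hours.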